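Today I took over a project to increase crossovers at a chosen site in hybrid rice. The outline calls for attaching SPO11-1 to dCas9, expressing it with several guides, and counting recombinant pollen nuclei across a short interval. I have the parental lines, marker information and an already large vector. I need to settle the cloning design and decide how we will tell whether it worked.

Normally I would save space with cDNA, but that fusion can fail to complement in rice, making stimulation unlikely. I'll keep SPO11-1's introns and first require restored fertility in spo11-1 null plants, with dCas9 alone as the negative control.

Raw pollen ratios would also mislead me, since perhaps half the control's calls could be spurious. I'll assay blended parental pollen simultaneously and use (test − blend)/(control − blend). Success elsewhere is limited and uneven, so I'll verify any gain in the next generation.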